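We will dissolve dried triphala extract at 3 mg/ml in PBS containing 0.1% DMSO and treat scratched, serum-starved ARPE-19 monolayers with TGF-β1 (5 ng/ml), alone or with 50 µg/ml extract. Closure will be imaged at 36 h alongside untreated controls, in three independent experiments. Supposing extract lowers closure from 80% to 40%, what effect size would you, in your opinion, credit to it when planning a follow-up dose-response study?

The detail that stands out is the vehicle. The extract arrives in PBS with DMSO, and no matching addition is described for the wells given TGF-β1 alone. Since DMSO can affect cell migration, it is worth working out how much reaches the cells.

Going from 3 mg/ml to 50 µg/ml is a 60-fold dilution, so the final DMSO concentration is about 0.0017%. That is one sixtieth of the 0.1% routinely tolerated in culture. The PBS makes up about 1.7% of the well volume, which barely changes the nutrients, osmolarity or TGF-β1 concentration. Neither could plausibly halve wound closure, so I would subtract nothing for the vehicle.

I would credit the extract with the full observed effect: a reduction of 40 percentage points, or 50% relative to TGF-β1 alone, at 50 µg/ml and 36 h. The untreated wells will show how much of the TGF-β1-induced increase this represents. If they close by 40%, for example, the extract has cancelled the whole increase.

For the follow-up, I would place 50 µg/ml in the middle of a twofold series, such as 6.25, 12.5, 25, 50, 100, 200 and 400 µg/ml, keeping the 36 h endpoint and the added volume constant. Use the variation among the three independent experiments to set the number of repeats, allowing for smaller differences at the lower doses, and take a halving of closure at 50 µg/ml as the working estimate.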